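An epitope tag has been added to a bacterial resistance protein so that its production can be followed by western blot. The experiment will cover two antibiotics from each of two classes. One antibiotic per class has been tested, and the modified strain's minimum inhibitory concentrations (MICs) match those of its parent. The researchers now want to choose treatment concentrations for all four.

**1. What would a quick approval get wrong?**

It would clear two untested drugs. Tagging can leave one MIC untouched yet lower an analogue's about eightfold, making a supposedly mild treatment inhibitory.

**2. Which comparison is needed?**

Measure parent, tagged and knockout MICs together for all four antibiotics. Parent divided by tagged gives the loss, and tagged divided by knockout gives the protection remaining.

**3. Does a loss rule out the reporter?**

It does not, provided resistance stays well above the knockout's throughout. Use the tagged strain to set doses and as the baseline for its mutants.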